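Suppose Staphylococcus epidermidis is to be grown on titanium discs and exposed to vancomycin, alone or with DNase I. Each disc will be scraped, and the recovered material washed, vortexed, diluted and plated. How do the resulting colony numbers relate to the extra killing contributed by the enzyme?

Staphylococci cluster, and each plated cluster yields one colony. With N living cells averaging m per particle, the count is C = N/m. Therefore:

C(combination)/C(drug) = [N(combination)/N(drug)] × [m(drug)/m(combination)].

Quartering both N and m leaves C unchanged. Falling m probably explains why DNase I raises S. aureus counts in mixed plasma clots, so take precautions on titanium too.

Add untreated and enzyme-only discs, include released cells, and examine every arm's plated suspension microscopically. If clump sizes match, read the colony ratio as relative survival. Otherwise, try mild sonication throughout, checked for harmlessness, and compare once they match.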